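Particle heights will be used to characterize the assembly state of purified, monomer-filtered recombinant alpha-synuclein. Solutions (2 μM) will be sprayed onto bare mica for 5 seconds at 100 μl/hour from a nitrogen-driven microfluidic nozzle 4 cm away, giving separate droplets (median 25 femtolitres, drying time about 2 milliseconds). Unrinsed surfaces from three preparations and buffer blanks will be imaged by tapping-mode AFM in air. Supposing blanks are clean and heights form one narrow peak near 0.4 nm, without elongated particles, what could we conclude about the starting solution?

A single narrow peak near 0.4 nm, with clean blanks and no elongated particles, will be read as a predominantly monomeric starting solution. Alpha-synuclein is disordered, and a single chain dried on mica flattens to a few tenths of a nanometre under a tapping tip. Compact oligomers would typically stand one to several nanometres high, and mature fibrils would be elongated and roughly 5 to 10 nm high. Because the surfaces are not rinsed, larger species cannot have been selectively washed away.

The step that could make the surface misrepresent the solution is evaporation. A 25 femtolitre droplet at 2 μM contains roughly 30,000 molecules, and their concentration rises steeply as it dries. Molecules can collide in that time, but drying lasts only about 2 milliseconds, whereas alpha-synuclein ordinarily needs hours to days to form fibrils, even at hundreds of micromolar with agitation. More decisively, any assembly caused by drying would add taller or longer particles. It could make a monomeric solution look aggregated, but would not make an aggregated one look monomeric. With no taller population present, there is nothing for this effect to explain.

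We will report the peak height, its width and the number of particles measured for each preparation. The count sets the detection limit for rare species. For example, finding no tall particles among 1,000 would place their frequency below roughly 0.3% of particles at 95% confidence.

The straightforward reading therefore holds. Agreement across the three preparations would support the conclusion that the protein at 2 μM was predominantly monomeric before spraying, with no detectable stable oligomers or fibrils.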